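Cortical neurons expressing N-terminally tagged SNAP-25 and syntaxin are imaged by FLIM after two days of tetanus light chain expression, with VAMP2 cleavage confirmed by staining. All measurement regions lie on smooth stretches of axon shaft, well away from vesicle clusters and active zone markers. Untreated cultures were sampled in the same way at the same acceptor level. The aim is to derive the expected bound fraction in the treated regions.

Bound donors come from two sources, so A1 = cis + local. Fusion generates the cis complexes, which spread throughout the axon. The local term belongs to boutons, where two SNAREs stay associated after the third is cleaved, probably through the active zone. It matters whenever a region includes a bouton.

These regions contain only shaft, so local ≈ 0 and A1 ≈ cis. Two days without exocytosis nearly eliminate cis complexes. The ordinary prediction of near-background binding is therefore correct. Compare treated and untreated shafts directly, with no residual term.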